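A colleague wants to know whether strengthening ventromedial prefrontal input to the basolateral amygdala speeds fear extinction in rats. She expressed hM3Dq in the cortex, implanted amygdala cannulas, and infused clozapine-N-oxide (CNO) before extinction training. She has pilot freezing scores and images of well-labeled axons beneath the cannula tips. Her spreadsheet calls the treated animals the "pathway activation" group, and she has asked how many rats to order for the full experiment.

The order should wait until she knows what CNO does to this synapse. Although hM3Dq excites cell bodies, activating it on terminals can suppress transmission. In slices of this projection, she should provisionally expect evoked currents to fall by about a third. Neither labeled axons nor freezing scores reveal the direction of the synaptic effect, so a larger cohort could simply give her a more precise result with the wrong label.

The evidence for suppression is thin, results differ among laboratories, and the effect is not established in living animals. She can check her own preparation as follows.

1. Co-express channelrhodopsin and hM3Dq in the ventromedial prefrontal cortex, prepare channelrhodopsin-only controls, and allow about six weeks.
2. Cut amygdala slices that exclude the cortical cell bodies. Record submaximal light-evoked excitatory postsynaptic currents (EPSCs) of about 100 pA at −70 mV in picrotoxin, giving two pulses 50 ms apart every 30 seconds.
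3. Collect five stable baseline minutes, apply 10 μM CNO, and average the final five minutes. Calculate percentage change as 100 × (CNO − baseline)/baseline. Use a two-sided test, because either direction is possible.
4. Divide the second EPSC amplitude by the first to obtain the paired-pulse ratio. A smaller first EPSC with a higher ratio suggests reduced release. Confirm that CNO changes neither measure in controls.
5. Compare drug-free ratios between groups, in case expression itself alters release.

Only an increase in transmission justifies planning this as an activation experiment. Otherwise, she should consider optogenetic terminal stimulation or activating the cell bodies of retrogradely targeted neurons. Both need validation and may recruit collaterals.

Once the manipulation is settled, she can calculate numbers for four groups, crossing receptor or control virus with drug or vehicle if she keeps a chemogenetic design. She should also measure locomotion, since altered movement could be mistaken for altered freezing.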